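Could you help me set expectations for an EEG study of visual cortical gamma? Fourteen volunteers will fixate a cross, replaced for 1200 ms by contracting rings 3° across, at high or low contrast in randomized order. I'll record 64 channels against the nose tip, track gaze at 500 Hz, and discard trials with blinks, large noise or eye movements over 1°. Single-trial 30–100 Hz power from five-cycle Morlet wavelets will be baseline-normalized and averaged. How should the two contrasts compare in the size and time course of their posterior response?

The obvious expectation is that high contrast gives stronger posterior gamma. Contracting rings drive a fairly narrow oscillation, roughly 50–70 Hz, that builds over a few hundred milliseconds and lasts until offset. With a 3° stimulus, it will be small at the scalp and undetectable in some volunteers.

What could undo this is microsaccades, most of which will pass your 1° criterion. Each begins with a brief spike from the eye muscles. The nose reference picks this up, so it appears at posterior electrodes, and five-cycle wavelets turn it into a broadband gamma burst that survives averaging of single-trial power. Microsaccade rate drops about 100 ms after stimulus onset and rebounds at roughly 200–300 ms, so baseline normalization won't remove it. That pattern also depends on contrast, so you can't count on it cancelling between conditions.

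These spikes can match or exceed the cortical signal. Expect a broadband peak around 200–300 ms that is largely ocular and may differ in size and latency between contrasts, superimposed on a sustained, narrower band that is probably stronger at high contrast.

To separate them, detect microsaccades in your gaze data with a velocity criterion, compare their rates over time, and reanalyze microsaccade-free segments using a surface Laplacian. As planned, the 30–100 Hz average can't be read as cortical in size or timing. The contrast prediction holds for the sustained occipital band that survives those checks.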